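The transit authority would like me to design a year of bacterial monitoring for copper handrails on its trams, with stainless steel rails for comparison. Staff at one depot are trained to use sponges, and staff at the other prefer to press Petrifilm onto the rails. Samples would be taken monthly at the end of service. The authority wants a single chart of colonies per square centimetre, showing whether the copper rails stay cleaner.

The usual course would be to divide every count by its area and combine the depots, but that assumes the samplers recover bacteria equally well. On copper inoculated with some Staphylococcus aureus or Pseudomonas aeruginosa strains, contact films typically give hundreds of times more colonies than swabs, and sponges also count lower than films. Mixed flora on working handrails might behave differently, but I should plan for a similar gap. Otherwise the sponge depot could seem to have much better copper.

A trial run on steel would not settle this, since films and swabs can agree there and still diverge on copper. I also cannot trust a multiplier when the gap shifts so much even on one product.

To see whether it matters on trams, I can sample adjacent, equal areas both ways during the same visit and calculate the copper-to-steel ratio for each sampler separately. For the yearly chart, I will have both depots use Petrifilm on both metals, record blank films as below detection, and put the method in the title.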